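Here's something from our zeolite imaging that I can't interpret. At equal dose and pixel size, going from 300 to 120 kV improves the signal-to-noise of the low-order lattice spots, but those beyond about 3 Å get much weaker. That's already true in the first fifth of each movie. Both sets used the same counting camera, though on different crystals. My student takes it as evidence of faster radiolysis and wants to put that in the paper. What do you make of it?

I suspect the camera's response at 120 kV more than radiolysis, and I wouldn't publish that claim from these data. Radiolysis per incident electron should be faster, by roughly 1.7 times, but elastic scattering rises similarly, which helps explain your stronger low orders. Slower electrons also make more large events in the sensor, whose weak tails, probably backscatter, pull the centroid away from the entry point. A counting camera optimised for 300 kV can therefore keep good low-frequency DQE while losing it at high frequency. That would give your pattern from the first frame.

Next I would consider the optics, since chromatic aberration and residual misalignment suppress fine detail more at 120 kV. Then come the crystals themselves, where a little mistilt or a different thickness can greatly change the high orders. Early damage remains possible, because a fifth of a movie may already be a substantial dose for a zeolite.

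The quickest test uses your existing movies. Align them, split them into small equal dose bins, and plot the log of background-subtracted spot amplitude against accumulated dose for the same reflections. Faster damage gives a steeper slope, whereas camera, optics and crystal differences mainly shift the intercept at zero dose. You may well see both. Check the dose calibration against beam current, since counting efficiency changes with voltage and equal counts need not mean equal dose.

Next session, retune and take fresh gain references at each voltage, keep the count rate low, and image a stable specimen such as gold on thin carbon at your usual pixel size and at half that. If the 120 kV deficit shrinks at higher magnification, the camera is implicated and you also have a remedy. If it persists, look to the optics, and if gold shows no deficit, look to the zeolite crystals.

If it is the camera and you can save uncounted frames, try spreading each large event's single count evenly over its footprint, starting at five or more pixels and keeping centroids for the rest. The benefit may vary between detectors, so compare spot signal-to-noise both ways on the same frames.

For a publishable damage comparison, measure diffraction spot fading on about five similar crystals per voltage and report critical doses. That largely bypasses both camera resolution and imaging aberrations.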